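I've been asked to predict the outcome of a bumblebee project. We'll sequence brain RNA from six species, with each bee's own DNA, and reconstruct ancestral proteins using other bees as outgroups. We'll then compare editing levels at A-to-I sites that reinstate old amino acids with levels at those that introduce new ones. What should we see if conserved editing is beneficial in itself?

I needn't fret about polymorphisms being read as edits, since each bee supplies its own genome.

The harder question is whether this measurement would look any different under the alternative. A prediction shared by rival hypotheses can come true without favouring either. I'd expect strong restorative editing if it patches a harmful mutation, but also if bees benefit from two variants, since a previously used residue is likely to be safe in quantity. We might announce compensation when we had shown only that G was once tolerated.

The informative prediction concerns replacement by genomic G, with no sites excluded by ancestry. I'll call ancestral editing without the tested bee, then count recoding and synonymous sites above 10% (N, S) and below 5% (Nw, Sw). If weak sites prefer A and stronger unwanted editing is eliminated at least as readily, no more than NA = S × Nw/Sw prefer A. Worthless editability then implies at least NA × RN + (N − NA) × RS substitutions, using background nonsynonymous and synonymous rates. Widespread benefit should put us below the simulated totals.

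That outcome isn't established in bees, and cephalopod labs disagree, so I'll check it against different species selections and, separately, different ancestral editing criteria.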